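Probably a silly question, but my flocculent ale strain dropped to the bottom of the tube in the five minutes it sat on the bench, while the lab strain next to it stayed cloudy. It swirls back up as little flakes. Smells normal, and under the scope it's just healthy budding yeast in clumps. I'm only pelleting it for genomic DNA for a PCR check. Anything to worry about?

No, that's just what a flocculent ale strain does. Its surface flocculins stick the cells together into fast-settling flakes, whereas most lab strains barely flocculate. Pellet it and extract as usual.

Swirl well immediately before sampling so that you take the amount you intend, and go by pellet size, since OD readings are unreliable with clumps. About 1 to 1.5 mL of overnight culture is plenty for a PCR check. If the pellet is hard to resuspend, wash it once in 20 to 50 mM EDTA, pH 8. Flocculation needs calcium, so this should disperse the flakes and help them lyse evenly.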